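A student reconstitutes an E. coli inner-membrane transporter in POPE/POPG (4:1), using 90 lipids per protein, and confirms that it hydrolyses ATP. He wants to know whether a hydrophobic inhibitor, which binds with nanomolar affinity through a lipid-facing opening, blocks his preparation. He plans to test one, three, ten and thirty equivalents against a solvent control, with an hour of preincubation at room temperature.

Question 1. When might such modest doses miss a real inhibitor?

They might in short, saturated lipids such as DMPC/DMPA. Limited evidence suggests that a compound entering through the bilayer can need roughly thirty times more there than in native-like lipids, possibly because it penetrates poorly.

Question 2. Does that concern apply to him?

It does not, because his POPE/POPG already approximates the protein's native membrane.

Question 3. How should he proceed?

He should run the titration as planned, divide each rate by the solvent control, and interpret the curve normally.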